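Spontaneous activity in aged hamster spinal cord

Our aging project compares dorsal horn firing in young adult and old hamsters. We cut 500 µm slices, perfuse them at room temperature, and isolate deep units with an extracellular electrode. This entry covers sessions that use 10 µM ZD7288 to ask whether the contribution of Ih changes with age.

1. Establish the exposure in each age group by voltage clamp at the usual depth, temperature and flow. Otherwise, slower block could masquerade as weaker dependence.
2. Repeat 1.5-second steps from −60 to −130 mV, measuring I as steady-state minus instantaneous current. Choose a time when 1 − I(t)/I(baseline) has settled near one in both groups. Spike rates cannot substitute, since firing can survive partial block.
3. If patching is unavailable, allow 90 minutes. Thick, cool slices can need 70–90, so a customary 15 risks missing dependent cells. This estimate is tentative and needs checking in hamsters.
4. Record ten baseline minutes, then 30 in 5 µM NBQX and 20 µM picrotoxin, to remove fast synaptic drive.
5. Add ZD7288 for the whole chosen period, retaining both blockers. Compare its closing five minutes with the five before addition, because block is fullest at the end. A drop of at least 80% counts as inhibition.
6. Monitor waveforms and interleave full-length vehicle sessions, because lost units and rundown mimic inhibition. Interpret silencing cautiously, since long exposures affect other channels.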